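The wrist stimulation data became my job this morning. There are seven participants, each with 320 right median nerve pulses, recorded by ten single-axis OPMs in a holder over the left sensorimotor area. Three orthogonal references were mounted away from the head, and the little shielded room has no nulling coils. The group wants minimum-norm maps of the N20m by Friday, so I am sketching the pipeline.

I'll filter, remove bad channels and regress out the references first. My instinct is to end the cleaning there, since homogeneous field correction on ten neighbouring sensors could cost half the N20m amplitude. But amplitude is the wrong thing to protect. What limits the map is the response relative to the noise, and whatever interference escapes regression could swamp the peak and move it.

So the first-order correction goes in, on probation. With the unit orientations in an n × 3 matrix N, I need M = I − N pinv(N), applied to the data and also to the lead field. If all ten channels survive, I whiten at rank seven.

Then I need an uncorrected twin with matching channels and trials. For sensors and sources, I'll calculate SNR as |peak mean − baseline mean| / baseline standard deviation, taking 3 ms around the peak and −200 to −100 ms as baseline. Better SNR across people, with a maximum near the central sulcus, means I keep it. I can't assume that a benefit seen on one system carries over to ours.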